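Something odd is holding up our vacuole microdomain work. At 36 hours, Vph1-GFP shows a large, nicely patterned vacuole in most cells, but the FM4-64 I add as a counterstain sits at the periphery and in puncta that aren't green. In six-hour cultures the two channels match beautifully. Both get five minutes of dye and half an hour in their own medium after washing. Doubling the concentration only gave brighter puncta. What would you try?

I'd lengthen the chase to about three hours. FM4-64 travels to the vacuole much more slowly as cells approach stationary phase, so the half hour that works at six hours can leave the dye at the plasma membrane and in endosomes at 36. Vph1-GFP shows that the vacuoles are fine, and brighter puncta with more dye point to delivery as the limiting step.

Keep your five-minute pulse at the original concentration, but give it at 33 hours so that you still image at 36. Chase at growth temperature with good aeration. Three hours is a starting point, so compare two, three and four hours, staggering the pulses to keep culture age the same. If the puncta gradually give way to rings that match the GFP, you have confirmed slow delivery and found your chase time. Check each strain separately, since pep4Δ and atg15Δ cells can be slower still, with dye often in transit at three hours.

Use spent medium from a parallel culture for labelling, washes and chase, because fresh glucose can reverse the state that produces the domains. Keep an unstained sample too, to check that the dye and handling leave the fraction of patterned vacuoles unchanged, and image at a consistent temperature, since warming can dissolve the domains.

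If puncta persist, try pulsing at around 24 hours, when little division remains to dilute the label. Give 10 to 20 µM FM4-64 for 30 to 60 minutes, wash, return the cells to their saved, dye-free medium, and shake in the dark until 36 hours. If that still gives puncta, label in late log phase instead, accepting a somewhat dimmer ring.

If none of these schedules works and you only need to identify the vacuole, try the blue luminal stain CMAC at 100 µM for 15 to 30 minutes, which does not need endocytosis. If you want a second membrane marker, a red-tagged Ivy1 is useful because it occupies the domains that exclude Vph1.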